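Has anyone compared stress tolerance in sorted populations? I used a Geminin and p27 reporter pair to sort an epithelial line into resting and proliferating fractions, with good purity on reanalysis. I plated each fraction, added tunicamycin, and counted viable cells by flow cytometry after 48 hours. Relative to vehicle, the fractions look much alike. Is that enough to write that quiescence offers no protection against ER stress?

Your purity check describes the cells two days before you measured survival. In that interval, stress can send anywhere from roughly a fifth to nearly all of the proliferating fraction into quiescence. Those converters tend to survive better, yet still count as proliferating.

With a converting fraction f, that sample's survival is f × S(converting) + (1 − f) × S(persistent). If converters fare like resting cells and three quarters convert, you see only a quarter of the real gap. Restaining at the end cannot recover the histories of dead cells.

Repeat with a live CDK2 reporter, imaging about every 12 minutes from a day before dosing until two days after. Follow descendants, and draw separate survival curves for lineages that were already quiescent, became quiescent or kept cycling. Since converting requires staying alive, also classify living cells after most conversions and compare only later deaths.

Then test p21-knockout cells, which lack spontaneous quiescence. Extra death under tunicamycin, beyond any vehicle difference, would support protection, although p21 has other functions.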